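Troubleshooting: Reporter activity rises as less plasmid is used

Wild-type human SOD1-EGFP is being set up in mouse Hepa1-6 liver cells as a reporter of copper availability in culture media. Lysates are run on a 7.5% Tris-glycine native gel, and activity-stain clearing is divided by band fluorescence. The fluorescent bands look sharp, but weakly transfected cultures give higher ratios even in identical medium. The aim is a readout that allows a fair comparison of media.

**Likely cause:** Clearing comes from all active SOD1 in a region of the gel, but fluorescence comes from the reporter alone. Mouse SOD1 migrates close to SOD1-EGFP under these conditions, adding an error equal to overlapping host activity divided by reporter fluorescence. That error grows as expression falls.

**Check:** Run equal amounts of untransfected and transfected lysate side by side. Clearing at the reporter's position in the untransfected lane confirms a host contribution. Also run serial dilutions, since a saturated stain can cause a similar trend.

**Remedy:** Rebuild the reporter with tdTomato, reserving EGFP for imaging and denaturing immunoblots. This choice has only qualitative support from one cell line and gel system, so verify it in your liver cells. Untransfected and inactive G85R-tdTomato samples must leave the fusion positions uncleared. If they do not, modify the gel percentage or run length.

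Pool and replate cells six hours after transfection before comparing media. Within the linear range, divide background-subtracted reporter clearing by matching fluorescence, using consistent species and excluding the host band. Normalize to the standard-medium sample on each gel.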